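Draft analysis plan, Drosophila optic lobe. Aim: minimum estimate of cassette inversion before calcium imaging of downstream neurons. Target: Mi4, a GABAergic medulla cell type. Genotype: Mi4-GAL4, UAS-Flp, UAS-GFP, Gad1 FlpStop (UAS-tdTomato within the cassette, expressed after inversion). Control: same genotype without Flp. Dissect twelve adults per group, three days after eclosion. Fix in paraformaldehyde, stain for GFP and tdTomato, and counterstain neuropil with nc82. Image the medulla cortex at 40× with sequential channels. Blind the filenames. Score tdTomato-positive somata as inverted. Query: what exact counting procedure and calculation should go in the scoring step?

I need a denominator that doesn't depend on inversion, and GFP supplies it. Both reporters rely on the same GAL4, so I'm measuring the fraction of driver-labelled cells with a detectable inversion.

Could a cell be red without having inverted? Transfer from neighbours seems unlikely for a cytoplasmic protein this large, although bright adjacent somata or passing neurites could lend it signal. Checking individual optical sections handles that. Sequential acquisition limits bleed-through, and the no-Flp brains will reveal leaky expression. Could the cassette flip back while Flp keeps working? FlpStop is designed to lock after inversion, so lingering tdTomato shouldn't mislead me.

What changes with age? Recently inverted cells may still be dim, and more may invert later. Both effects make the estimate conservative, provided the calcium imaging uses flies at least this old, reared at the same temperature. Competition among UAS transgenes might dim GFP, but antibody staining should keep those cells countable. Red signal doesn't establish that existing Gad1 protein has gone, but the stated aim is only inversion.

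I'm fairly confident the plan is sound, so I would go ahead and write the scoring step this way.

In one optic lobe per fly, acquire stacks at about 1 µm spacing through a predefined region of medulla cortex, using identical settings. With the red channel hidden, mark every GFP-positive soma once in three dimensions, excluding those cut by the stack boundary. Measure mean tdTomato intensity within each soma and subtract local background. Call it positive above a fixed threshold, such as the 99th percentile of no-Flp somata, applied by script after blinded outlining. For each fly, calculate percent inversion as 100 times the number of double-positive somata divided by all GFP-positive somata. Report all twelve values per group, with the mean and 95% confidence interval across flies, and label the Flp group's mean as the minimum estimate.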